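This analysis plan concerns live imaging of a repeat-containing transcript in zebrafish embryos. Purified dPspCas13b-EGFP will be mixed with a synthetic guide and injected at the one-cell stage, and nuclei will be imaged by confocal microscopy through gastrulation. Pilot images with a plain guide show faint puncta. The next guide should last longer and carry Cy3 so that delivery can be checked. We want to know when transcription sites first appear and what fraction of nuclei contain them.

Guide chemistry will be fixed first, because it determines whether an empty nucleus is interpretable. PspCas13b must recognize the direct repeat at the guide's 3′ end, and Cy3 there can abolish labeling. We will therefore specify 5′-Cy3-spacer-repeat-3′-OH, with the repeat unmodified, and purify by HPLC. Cy3 on the spacer end should itself improve contrast. Adding 2′-O-methyl phosphorothioate to the first three spacer nucleotides is optional. We will not protect both ends as for Cas9.

We will preassemble 5.6 µM protein with 8.4 µM guide and inject about 1 nL. Evidence for repeat-end failure is narrow, so our design will be piloted beside unmodified and non-targeting guides, with signal-to-noise compared per embryo.

Cy3 will serve only to confirm delivery. Nuclear puncta will be scored in the EGFP channel, excluding large nucleolar aggregates, and confirmed by single-molecule FISH. Once the guide passes these checks, we will report the fraction of positive nuclei in each embryo at each stage, and the earliest stage at which it exceeds the non-targeting control.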